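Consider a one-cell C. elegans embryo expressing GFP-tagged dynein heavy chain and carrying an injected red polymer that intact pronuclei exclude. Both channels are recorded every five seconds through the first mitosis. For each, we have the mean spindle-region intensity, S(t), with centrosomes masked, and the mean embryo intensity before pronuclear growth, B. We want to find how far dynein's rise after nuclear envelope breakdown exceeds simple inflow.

Let N = S/B. After inflow settles, passive filling contributes a factor p, so N_dynein = pE and N_tracer = pf, where E and f are their respective enrichments. Therefore N_dynein/N_tracer = E/f, which recovers E only when f = 1.

Dextran accumulates here, with similar timing across sizes, so size matching cannot ensure this condition. If f equals E, real enrichment disappears. Start instead with polyethylene glycol (PEG), giving E = N_dynein/N_PEG. Evidence that PEG has f = 1 is sparse, so confirm that its spindle-to-cytoplasm ratio plateaus near one.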